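Whenever a group is recorded as one individual, we get too few individuals, each too large.

Stress can toughen Streptococcus mutans biofilms, probably through a surface protein, so that sonication leaves clumps. Each clump should grow into just one colony, making living cells seem to have been killed.

Similarly, purified gene delivery particles can cluster in buffer, probably through surface sugars. Light scattering then reports objects several times too big. In both cases, a change in grouping passes for a change in the material.

**Exercise.**

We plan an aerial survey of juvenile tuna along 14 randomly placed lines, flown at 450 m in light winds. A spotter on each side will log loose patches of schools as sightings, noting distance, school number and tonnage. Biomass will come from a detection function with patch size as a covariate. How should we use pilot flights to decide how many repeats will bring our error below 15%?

**Solution.** The counted object has boundaries set by judgement. If such boundaries widen under some condition, objects become fewer and larger with nothing lost. Here, a patch spanning the line may be logged by both spotters as two sightings, while a distant one is logged once. Like colonies, far sightings would be too few, and like the particles, too big.

The model reads this as small patches being missed, and adds fish already counted. A spurious detection probability of 0.8 adds 25%, which neither the covariate nor more flights will remove.

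We can't disperse tuna, but we can add them up. Before fitting anything, plot the pilot's total schools and total biomass in equal-width distance bands. If both stay flat, use a strip transect over that range: density is ΣB/(2wL), for biomass ΣB within half-width w along searched length L. If they fall, narrow the strip or fit detection to individual schools. Then bootstrap transects under the chosen estimator to set the number of repeats.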